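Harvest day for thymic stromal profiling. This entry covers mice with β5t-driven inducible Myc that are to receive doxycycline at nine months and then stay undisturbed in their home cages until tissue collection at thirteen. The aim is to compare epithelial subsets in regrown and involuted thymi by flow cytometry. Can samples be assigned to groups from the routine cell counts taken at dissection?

These mice reach dissection unchallenged, so their counts still show who regrew. Only about a third respond, and advance ultrasound sorting is needed when an infection such as Toxoplasma will shrink the thymus. Here, necropsy is enough.

1. Count every thymus, because reporter labeling doesn't distinguish responders.
2. Call counts above 1.5 times the treated aged-littermate mean enlarged, so that everyone applies one rule.
3. Keep enlarged, unenlarged and control samples separate, since pooling blurs their differences, and proceed with the usual staining.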